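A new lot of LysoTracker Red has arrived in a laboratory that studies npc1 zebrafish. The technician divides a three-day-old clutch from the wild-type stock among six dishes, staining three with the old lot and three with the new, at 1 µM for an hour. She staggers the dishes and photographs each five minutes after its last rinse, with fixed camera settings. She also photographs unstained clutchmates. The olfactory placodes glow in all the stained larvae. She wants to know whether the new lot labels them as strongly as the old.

Begin with what produces a reading. Placode intensity can be written as I = A + L × U × R(t). Here A is background, L is the labeling strength of the lot, U is the larva's capacity for uptake, and R(t) is the fraction retained at time t after rinsing.

Early photographs cause trouble when the aim is to find npc1 mutants in a mixed clutch. Mutants and siblings differ little in U, and become distinct only as R falls in the siblings. That task calls for about two hours in dye-free water, followed by selection of larvae with placodes that are still bright.

These larvae, however, all come from wild-type stock. There are no hidden genotypes to separate, and U should average the same in both groups. The delay is short and equal, so R is also matched. Subtracting A and dividing one group by the other therefore leaves the ratio of labeling strengths. The prompt photographs are the right data, and a long wait would only drain the signal she wants to compare.

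1. Check that the placodes are in focus and that no pixels within them are saturated.
2. Measure both placodes using regions of a fixed size, and average them to obtain one value per larva.
3. Measure the unstained larvae in the same way, and take their mean as A.
4. Subtract A from each stained larva's value, and calculate a mean for each dish.
5. Average the three dish means for each lot, and compute Q = new mean ÷ old mean.
6. Use the variation among dishes to put a confidence interval around Q.
7. Accept the lot if that interval lies within the laboratory's usual tolerance around one. If the interval is too wide to decide, stain more dishes.

A value of Q clearly below one can be read in the ordinary way, as weaker labeling by the new lot.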